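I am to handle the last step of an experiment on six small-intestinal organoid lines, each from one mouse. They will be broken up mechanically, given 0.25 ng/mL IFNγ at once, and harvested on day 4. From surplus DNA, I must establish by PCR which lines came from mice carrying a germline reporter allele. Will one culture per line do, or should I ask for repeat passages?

Treatment follows hard on rough handling here, and cells disturbed by a procedure can give a false picture of themselves. Blood vessel cells given plasmids often express them poorly, probably because the delivered DNA sets off their defences.

These organoids may well suffer too. This dose reduces establishment straight after disruption, though not after 90 minutes. A growth study would need cytokine-free recovery, and about four days of exposure at most, since five can deplete stem cells.

But to mislead me, the injury would have to change what I read. An inherited allele is present throughout a line, so survivors have the same genotype as the fragments that die. Losing organoids cannot turn a carrier into a non-carrier.

One culture per line will do. I will leave the dosing as planned and run duplicate PCRs with the usual known-carrier, wild-type and no-template controls.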